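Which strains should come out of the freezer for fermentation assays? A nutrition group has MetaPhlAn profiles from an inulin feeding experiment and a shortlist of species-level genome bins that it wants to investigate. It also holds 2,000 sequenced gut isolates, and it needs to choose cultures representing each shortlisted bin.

Most people would choose isolates by their nearest reference genome. But the shortlist came from reads matching marker genes, and markers can point elsewhere. Relatives share markers, so whole bins of suitable cultures could be overlooked. Selection must therefore pass through the same measurement. Simulate reads separately from several isolates in every provisional bin, shortlisted or not, and from all isolates failing the similarity cutoff. Profile them using the experiment's version, database and settings. Adopt unanimous alternative labels across their bins, test mixed bins completely, and give failures their profiler labels. Then choose cultures.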